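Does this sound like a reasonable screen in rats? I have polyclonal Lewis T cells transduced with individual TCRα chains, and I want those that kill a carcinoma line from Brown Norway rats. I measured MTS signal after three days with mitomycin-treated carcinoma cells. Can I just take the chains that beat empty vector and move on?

Not yet. Chains can confer killing without detectable growth against the tumor, so your shortlist might omit roughly half the killers. Alongside the carcinoma, use arrested Brown Norway splenocytes as stimulators, with Lewis splenocytes as background. Shortlist everything that significantly beats its backgrounds and control T cells with either stimulator. Then measure carcinoma death directly, keeping chains that outkill controls and spare a Lewis tumor. That rough loss comes from limited mouse evidence. To gauge yours, count the splenocyte-only hits that kill, and try some chains that failed both screens.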